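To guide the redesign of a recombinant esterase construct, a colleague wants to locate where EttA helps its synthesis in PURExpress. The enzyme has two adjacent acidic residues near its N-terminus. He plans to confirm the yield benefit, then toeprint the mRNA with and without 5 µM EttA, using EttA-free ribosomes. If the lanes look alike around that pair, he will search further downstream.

Matching lanes could send him away from the right place. In purified E. coli reactions, at least one EttA-responsive acidic motif gives no toeprint under either condition, but appears with ATPase-deficient EttA-EQ2.

He should add a 5 µM EQ2 reaction and repeat all three treatments on an esterase template with both residues neutralised to Asn or Gln. EQ2 also arrests initiating ribosomes, so he needs a retapamulin start marker and should trust only bands unique to the original template. He should run this comparison before looking downstream.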